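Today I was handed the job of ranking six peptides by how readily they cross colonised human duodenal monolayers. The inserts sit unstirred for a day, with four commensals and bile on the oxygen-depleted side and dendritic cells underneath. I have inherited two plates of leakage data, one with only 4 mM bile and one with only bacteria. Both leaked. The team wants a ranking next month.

A leaky baseline would spoil my ranking, but neither plate tested our actual condition. Bile and commensals can offset each other's damage, so demanding that each pass alone could discard a working model. I'll run 0, 2, 4 and 8 mM bile, with and without bacteria, keeping hypoxia and dendritic cells. Only combined wells must match hypoxic wells given neither, within replicate variation, on live/dead staining and Lucifer Yellow permeability. I'll rank peptides at the passing dose nearest 4 mM. The evidence is thin, so I'll check every donor and consortium.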